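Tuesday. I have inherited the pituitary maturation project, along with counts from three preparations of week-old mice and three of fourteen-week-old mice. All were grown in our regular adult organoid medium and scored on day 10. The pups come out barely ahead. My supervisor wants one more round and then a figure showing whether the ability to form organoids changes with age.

If I simply repeat this, I may only get a more precise underestimate. Our medium was tuned on adults, and its extra factors restrain neonatal outgrowth. Perhaps young stem cells already make enough of some themselves, though that is unproven.

What I need most is a leaner medium beside the regular one. I'll keep RSPO1, EGF, SB202190 and cholera toxin at our normal concentrations and drop FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide. Four fresh preparations per age will each go into both media at 10,000 cells per dome, with identical feeding and scoring.

I expect the pups to pull far ahead in the lean medium while adults stay put. Support for that comes from one laboratory, so I'll verify both halves. A ratio that grows because adults suffer would mislead me.

The figure will show all four conditions, emphasizing the lean comparison, with an age-by-medium test that respects the pairing. I'll also save cells for SOX2 staining so that I can plot yield per stem cell seeded.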